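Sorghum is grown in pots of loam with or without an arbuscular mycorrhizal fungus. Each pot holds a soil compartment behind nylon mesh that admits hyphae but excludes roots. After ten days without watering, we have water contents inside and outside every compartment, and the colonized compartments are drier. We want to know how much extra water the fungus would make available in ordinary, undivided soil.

Upward flux q through soil of thickness Δz and conductivity K requires a matric head difference Δh = Δz(1 + q/K). Drying loam can lose contact with mesh, adding a resistance R, so Δh = Δz(1 + q/K) + qR. Controls therefore stay wetter, and subtracting treatments credits hyphae for merely bypassing R, which undivided soil lacks.

Evidence is limited, so measure both cases: evaporate fungus-free cores with and without mesh between two tensiometers. Using the retention curve, match upper readings to each pot's outside moisture and convert lower readings into predicted compartment moisture. If controls match the mesh prediction, only colonized drying beyond the no-mesh prediction suggests additional benefit.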